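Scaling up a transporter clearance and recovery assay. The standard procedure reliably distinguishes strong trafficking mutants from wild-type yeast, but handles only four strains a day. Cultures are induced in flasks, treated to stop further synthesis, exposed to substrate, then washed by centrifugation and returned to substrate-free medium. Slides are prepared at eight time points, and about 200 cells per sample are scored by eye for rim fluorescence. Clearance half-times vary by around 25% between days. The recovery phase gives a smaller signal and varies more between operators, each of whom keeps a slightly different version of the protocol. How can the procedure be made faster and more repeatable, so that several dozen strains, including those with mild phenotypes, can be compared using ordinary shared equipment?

Move the assay into 96-well plates and replace visual scoring with flow cytometry. Tag the transporter on a cytosolic end with superecliptic pHluorin, which is quenched on sorting into multivesicular bodies, whereas ordinary GFP keeps fluorescing in the vacuole. Early endosomes remain bright, so validate against rim scoring with wild type and two known mutants.

Grow 0.5 ml cultures in well-shaken deep-well plates in low-fluorescence medium, to an OD600 of 0.3 to 0.5 with a fixed induction time. Check once that they behave like flask cultures. Stop synthesis by promoter shutoff (20 minutes in glucose for a GAL promoter), add substrate by multichannel pipette, and collect 10,000 cells at six time points. Read them live and stagger additions to match the reading order, since fixatives and azide disturb the pH gradients being reported.

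Check whether any operators stop synthesis with cycloheximide. At 100 µg/ml it can block recycling of the uracil permease Fur4, so it could weaken recovery and make sorting mutants appear to clear normally. Other transporters may differ, so test yours once with and without it in an ESCRT mutant such as vps37Δ, since wild type may recycle too little to tell.

Treat recovery as a separate assay, because pHluorin poorly distinguishes early endosomes from the surface. Wash on a filter plate with three identical rinses, as variable wash times and residual substrate are likely sources of operator differences. Shorten the substrate pulse so that more transporter remains recyclable. Then image at 0, 20 and 45 minutes in concanavalin A coated glass-bottom plates, measuring rim to total fluorescence automatically with Cellpose or CellProfiler. Express recovery as a fraction of the signal cleared. This imaging method also works for clearance if retagging is impractical or the cytometer lacks a plate loader.

Run 12 to 24 strains per batch, with replicate wild types, an untagged strain, no-substrate wells, end3Δ for clearance, and rcy1Δ and vps37Δ as negative and positive controls for recovery. Randomize positions, normalize to the same plate's wild type, and repeat on three or four days, counting cultures as replicates. For mild phenotypes, mix a red-marked wild type into each well to cancel handling differences.

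Finally, agree on one written protocol with shared frozen stocks and one analysis script, and have each operator run the same test plate before screening.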